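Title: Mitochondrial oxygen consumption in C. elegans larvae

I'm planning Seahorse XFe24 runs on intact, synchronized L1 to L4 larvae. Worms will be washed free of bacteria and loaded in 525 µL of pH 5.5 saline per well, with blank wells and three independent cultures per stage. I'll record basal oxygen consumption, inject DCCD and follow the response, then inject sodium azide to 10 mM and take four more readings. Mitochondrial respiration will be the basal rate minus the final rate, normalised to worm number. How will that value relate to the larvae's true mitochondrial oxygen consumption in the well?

The Seahorse measures total oxygen removal from a small, temporarily enclosed volume. Azide blocks cytochrome c oxidase, so the rate remaining after full inhibition represents non-mitochondrial consumption, and subtracting it from basal leaves the mitochondrial share.

The main question in intact worms is whether enough inhibitor crosses the cuticle in time. DCCD enters slowly and may inhibit ATP synthase incompletely, but its response is not part of your subtraction. Azide enters readily, helped at pH 5.5 by roughly a seventh of it being uncharged hydrazoic acid. At 10 mM it should act within minutes, while four readings typically span roughly half an hour. It also stops the respiratory chain whatever DCCD has already done.

Basal minus the final plateau rate should therefore be a good estimate of the larvae's mitochondrial oxygen consumption in the well, including both ATP-linked respiration and proton leak. Washing removes the bacterial contribution and the blanks correct for background drift. Dividing by worm number gives the rate per larva, which should rise from L1 to L4 as the animals grow.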